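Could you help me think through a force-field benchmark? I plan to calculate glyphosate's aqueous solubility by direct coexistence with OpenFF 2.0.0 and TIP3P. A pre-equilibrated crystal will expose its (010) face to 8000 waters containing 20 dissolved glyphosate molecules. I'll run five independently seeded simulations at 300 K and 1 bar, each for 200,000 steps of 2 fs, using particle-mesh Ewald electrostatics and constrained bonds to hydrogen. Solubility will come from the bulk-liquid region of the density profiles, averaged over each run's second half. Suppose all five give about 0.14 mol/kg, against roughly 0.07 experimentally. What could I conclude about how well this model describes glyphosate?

The density profile counts glyphosate molecules in the liquid, whether they came from the crystal or were placed there initially. Since 8000 waters correspond to about 144 kg per mole of simulation boxes, the 20 starting molecules give 20/144, or 0.139 mol/kg. A completely inert crystal would therefore produce the reported result.

The question is whether the runs could have moved away from that value. Each lasts 200,000 × 2 fs, or 0.4 ns. With a rough diffusion coefficient of 1 nm²/ns, a molecule travels only about 1 nm along the surface normal, less than the thickness of the liquid layer. Attachment and detachment at a strongly hydrogen-bonded crystal are much slower still, plausibly requiring hundreds of nanoseconds or more to equilibrate. Reaching 0.07 mol/kg would require a net deposition of ten molecules almost immediately. The model's solubility could coincidentally be 0.14, but agreement among five seeds offers no evidence for this, because all share the same starting concentration.

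Nothing can yet be concluded about the model's accuracy, including that it overestimates solubility twofold. The result almost certainly reflects the initial condition. A useful benchmark needs runs starting well below and above the expected value, for example at 0, 0.07, 0.14 and 0.4 mol/kg, extended to hundreds of nanoseconds or microseconds. They should show repeated attachment and detachment and converge on a common concentration. If they do not, solubility should instead be calculated from the chemical potentials of the crystal and solution.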